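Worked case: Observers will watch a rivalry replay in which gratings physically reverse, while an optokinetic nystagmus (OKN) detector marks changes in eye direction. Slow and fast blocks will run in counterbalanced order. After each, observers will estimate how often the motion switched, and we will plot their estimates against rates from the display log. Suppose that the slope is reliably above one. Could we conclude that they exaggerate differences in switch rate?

Fatigue might seem a concern, but counterbalancing spreads it across slow and fast blocks.

A slope also depends on its horizontal scale, and a scale built from imperfectly detected events can be too narrow. OKN rates tend to be inflated for slow switchers and deflated for fast ones, probably through steady false alarms and proportional misses. Plotted against such rates, even accurate judgements would appear exaggerated.

This requires the detector to have supplied the rates. Here they come from the display log, which lists every physical reversal and no others. Neither axis contains an OKN count, so the detector's mistakes cannot steepen the line. Read the slope in the ordinary way, and conclude that observers' estimates exaggerate the differences between these replay rates.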